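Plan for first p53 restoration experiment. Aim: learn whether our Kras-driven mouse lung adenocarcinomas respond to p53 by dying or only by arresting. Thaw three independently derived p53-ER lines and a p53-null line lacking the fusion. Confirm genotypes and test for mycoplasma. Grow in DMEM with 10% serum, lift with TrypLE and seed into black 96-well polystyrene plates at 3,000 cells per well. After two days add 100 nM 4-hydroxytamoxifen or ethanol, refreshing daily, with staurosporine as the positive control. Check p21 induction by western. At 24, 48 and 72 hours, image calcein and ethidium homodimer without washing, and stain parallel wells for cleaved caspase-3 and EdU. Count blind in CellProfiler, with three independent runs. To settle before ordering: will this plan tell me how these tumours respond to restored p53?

Several things could blur the distinction between death and arrest, so I would start with the readouts. Dying cells detach and are easily lost, but imaging without washing keeps them in the count, and ethidium homodimer should catch death that bypasses caspase-3. EdU reports arrest directly. Toxicity from 4-hydroxytamoxifen is unlikely at 100 nM, and the line lacking the fusion would expose it. The p21 western checks that the switch works, while staurosporine shows that you can detect death. Crowding could suppress EdU by the fifth day after seeding, but the ethanol wells and earlier time points should reveal that.

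The harder question is whether these cultures can speak for the tumours. The choice between arrest and death depends on how close a cell already sits to its apoptotic threshold. Rigid plastic, abundant glucose and 10% serum promote survival signalling, whereas cells in a lung tumour face different matrix contacts, limited nutrients and sometimes hypoxia. Deriving lines also selects for cells that thrive in culture, and the strength of oncogenic signalling that activates restored p53 may differ from that in the original lesions. Finally, cells that merely arrest in a dish may be killed by immune cells in a mouse.

All three lines share these conditions, so their agreement would not remove the risk. You could obtain clean, reproducible arrest and wrongly conclude that the tumours do not die. Death in culture would show that the machinery is available, but not that tumours use it.

I am fairly confident that the plan will tell you how the lines respond on plastic, but it risks misleading you about the tumours. I would keep it and make one addition: restore p53 with tamoxifen in established lung tumours in immunocompetent mice, alongside vehicle and fusion-free controls, scoring death, proliferation and tumour burden over the first few days and again after a week or two. Until then, any finding of arrest alone applies only to culture.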